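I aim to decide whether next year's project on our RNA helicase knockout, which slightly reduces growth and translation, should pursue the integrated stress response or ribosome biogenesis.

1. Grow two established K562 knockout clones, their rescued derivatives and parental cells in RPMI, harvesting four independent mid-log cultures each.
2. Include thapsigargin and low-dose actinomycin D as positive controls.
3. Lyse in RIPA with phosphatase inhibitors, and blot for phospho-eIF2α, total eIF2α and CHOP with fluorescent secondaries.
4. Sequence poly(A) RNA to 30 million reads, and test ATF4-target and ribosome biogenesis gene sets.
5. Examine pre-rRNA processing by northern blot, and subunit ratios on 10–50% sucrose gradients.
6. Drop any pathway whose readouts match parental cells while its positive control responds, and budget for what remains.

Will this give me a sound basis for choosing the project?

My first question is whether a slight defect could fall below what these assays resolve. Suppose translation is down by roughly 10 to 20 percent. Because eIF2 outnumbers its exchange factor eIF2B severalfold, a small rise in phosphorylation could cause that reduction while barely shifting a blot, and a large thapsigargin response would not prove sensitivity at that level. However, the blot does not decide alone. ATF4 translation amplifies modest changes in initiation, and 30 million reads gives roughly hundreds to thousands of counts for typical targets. But those counts help only if the transcripts actually move. Step six assumes that any continuing response leaves a transcriptional trace, which feels safe because phosphorylation, CHOP and ATF4 targets rise together after thapsigargin. Three negatives then look like independent confirmation. Yet they belong to one chain, and in established clones with a slight defect, adaptation could damp them all.

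How far that goes cannot be worked out from principles. Experiments have found that blots and target gene sets can all stay flat while ATF4 translation is modestly increased. The evidence is thin, but it means you risk dropping an active pathway with every positive control working.

I would keep the northerns and gradients, which examine ribosome production directly, and add a measurement of ATF4 translation before deciding. Put a red fluorescent protein behind ATF4's two upstream open reading frames, normalised to GFP from a second copy of the same promoter. Read 5,000 or more cells per sample from parental, knockout and rescued lines on four days, with and without 24 hours of 500 nM ISRIB. Keep the stress response as a candidate if both knockouts show a higher ratio that lower GFP alone cannot explain, and both ISRIB and rescue bring it back towards parental.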